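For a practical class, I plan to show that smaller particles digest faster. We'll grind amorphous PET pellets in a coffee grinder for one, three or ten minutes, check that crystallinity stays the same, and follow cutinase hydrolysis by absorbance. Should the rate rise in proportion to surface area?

Best answer. It may not, because your samples differ in how much punishment they've taken as well as in size. Working a glassy polymer can immobilise its chains without crystallising them, making it less digestible.

Your finest powder gets the longest treatment, and probably the most frictional heat, so it may fall short of the trend. Students would then underestimate the benefit of surface area.

Grinding can turn mobile amorphous PET into more resistant rigid amorphous PET while crystallinity holds steady. Make one batch from pellets frozen in liquid nitrogen, milled cold in suitable equipment, and sieve it into sizes. Compare each with unground pellets by first-heating differential scanning calorimetry. The height of the glass-transition heat-capacity step, divided by 0.405 J/(g·K), gives the mobile fraction, and the noncrystalline remainder is rigid. Give the class only powders in which both match the pellets.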